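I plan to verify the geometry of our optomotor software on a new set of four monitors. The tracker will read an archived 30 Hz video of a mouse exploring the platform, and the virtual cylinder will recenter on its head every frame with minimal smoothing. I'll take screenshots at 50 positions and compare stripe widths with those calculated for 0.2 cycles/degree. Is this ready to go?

Near-instant following is worth pausing over whenever the thing being followed can see the result. Its reaction may prompt another correction, and so on indefinitely. A live mouse can be startled by quick cylinder shifts, probably because the widening stripes appear to rush toward it, and each start shifts the cylinder anew. Behavioral testing therefore uses purposely slow recentering, adjusted with animals on the platform.

For that to happen, there must be a path from the screens back to the mouse. Yours is on an archived video, and will make the same movements whatever the monitors show. No oscillation between animal and display can develop, and the stripe widths depend only on the geometry you want to test.

Run it as written, with minimal smoothing, and compare your 50 screenshots with the calculated widths.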